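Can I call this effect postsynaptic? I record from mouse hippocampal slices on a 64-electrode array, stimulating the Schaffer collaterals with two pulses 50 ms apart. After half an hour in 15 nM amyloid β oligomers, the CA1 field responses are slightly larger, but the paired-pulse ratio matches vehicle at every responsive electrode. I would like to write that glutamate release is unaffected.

Best answer: Every electrode reads release through AMPA receptors, so all could share one bias. Low oligomer doses can increase release, higher doses can reduce it, and a flat ratio excludes neither. Oligomers might desensitize resting receptors and hide an increase, although this explanation is unreplicated. Measure FM1-43 unloading or pHluorin signals, which bypass those receptors, before writing that sentence. For support, repeat both groups in 100 µM cyclothiazide to block desensitization. Labs disagree on whether desensitization normally lowers the ratio, so check the drug's own effect against time-matched slices without it.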